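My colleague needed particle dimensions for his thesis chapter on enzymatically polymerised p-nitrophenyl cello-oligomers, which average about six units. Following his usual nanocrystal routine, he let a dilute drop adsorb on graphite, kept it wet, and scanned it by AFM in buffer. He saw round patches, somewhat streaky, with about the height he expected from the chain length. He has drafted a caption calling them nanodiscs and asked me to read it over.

I would hold the caption until he has imaged this batch on mica. His confidence rests on the height, but this material has much the same height whether it appears as soft patches on graphite or as rigid sheets on mica. The streaks suggest poor tip tracking, which makes the diameters unreliable. He has no reason yet to doubt his synthesis, or to abandon graphite for native nanocrystals.

He should also change the deposition, because dilute, wet adsorption is unvalidated here. The working recipe starts with a concentrated suspension, about 4 mg/mL in water. He should spread 60 µL across 1 cm² of fresh mica, allow 16 hours of air-drying, rinse with deionised water, and rehydrate under 50 mM sodium acetate at pH 5.0. He should then measure non-overlapping sheets at minimal tapping force, checking that both scan directions agree.

The evidence for this advice is modest, and either surface might rearrange or select particles. His new caption should therefore specify mica-bound sheets that were dried and rehydrated.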